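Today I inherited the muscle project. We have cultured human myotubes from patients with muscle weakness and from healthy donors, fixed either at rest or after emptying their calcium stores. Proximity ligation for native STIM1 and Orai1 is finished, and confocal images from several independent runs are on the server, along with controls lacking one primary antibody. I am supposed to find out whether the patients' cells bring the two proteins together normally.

Most people would begin by tallying puncta per myotube, and that might work. But these proteins crowd into junctions when stores empty, and the signal may appear as larger puncta at an unchanged number. Healthy and defective cultures could then both look unresponsive. Experience with counts is mixed across labs and the cause hasn't been tested, so I can't assume either pattern in muscle.

The patient folders therefore stay closed for now. My first job is to compare resting and depleted healthy cultures on number, size and integrated intensity, and write down which distinguishes them most consistently between runs. That will be my endpoint.

For this I need outlines drawn independently of the puncta, background subtraction and one threshold per run, set on the antibody controls without losing resting puncta. Analyze Particles should reject tiny noise while leaving large or irregular objects whole. Dividing positive area by number gives mean size wherever puncta exist.

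After checking that amplification times matched, I can compare each donor's response to depletion. I'll trust it more if size and intensity agree, nearby thresholds give the same answer and calcium entry follows suit.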